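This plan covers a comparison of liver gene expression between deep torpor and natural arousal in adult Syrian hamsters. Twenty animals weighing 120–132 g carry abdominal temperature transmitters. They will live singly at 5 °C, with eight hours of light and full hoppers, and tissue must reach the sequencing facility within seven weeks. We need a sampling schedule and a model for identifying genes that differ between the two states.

First replace the full hoppers with a scheduled food reduction, because well-fed hamsters take about three months to hibernate and would leave us no torpid tissue.

With explicit approval for restriction in the cold, we will feed normally through day 20, holding weights at 115–135 g. We will then clear hoards, spare nests, and give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter, always with water. Onset should come near day 31. Shorter acclimation appears to undermine repeated cycling. The timing comes from one laboratory and the food type is unclear, so we will pilot one food.

Failed arousal can kill, so we will check breathing daily, agree weight-loss and bout-length limits, and call the veterinarian immediately if breathing is undetectable.

After two spontaneous rewarmings, animals will be randomised to sampling in torpor or arousal. We will fit negative binomial models with state and sex, controlling the false discovery rate at 5%. Conclusions will cover early cycles in underfed animals. Questions about normally fed liver would require the slower route.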